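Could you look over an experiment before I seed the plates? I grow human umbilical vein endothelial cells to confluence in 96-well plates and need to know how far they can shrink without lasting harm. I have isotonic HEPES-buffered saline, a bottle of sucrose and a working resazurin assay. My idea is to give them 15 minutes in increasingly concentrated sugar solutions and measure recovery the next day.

Add a NaCl series beside the sucrose. Apparent shrinkage tolerance depends on the solute, and sucrose can injure attached endothelium more at equal nominal osmolality, so sugar alone may understate tolerance.

Match both series in your saline from 500 to 4000 mOsm/kg, checking by osmometry. Expose for 15 minutes, return to isotonic buffer and culture for 24 hours. Divide each well's final-to-initial resazurin ratio by that of identically washed isotonic controls. Set your limit below where either curve falls appreciably. Findings differ between laboratories, so let your own plates show which solute is harsher.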